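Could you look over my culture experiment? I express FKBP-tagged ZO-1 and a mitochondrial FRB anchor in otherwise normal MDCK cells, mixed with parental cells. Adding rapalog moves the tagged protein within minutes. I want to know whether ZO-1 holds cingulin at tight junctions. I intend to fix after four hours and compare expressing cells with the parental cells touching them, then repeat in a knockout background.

Replace the single endpoint with a movie. Image labeled cingulin before rapalog, every few minutes through the first hour, and hourly afterward. A displaced partner can return long before four hours.

Treat the touching parental cells as possible responders. Measure cytoplasmic signal in a same-sized circle that excludes membranes and mitochondria, row by row in each direction. Use cells beyond any rise as the reference, and average per independent culture. Otherwise, a spreading response could cancel out your effect.

Keep both backgrounds, but don't count on native ZO-1 to protect the junction. Abruptly rerouting a tagged scaffold can unsettle the remaining complexes, even producing release that a knockout never shows. Stain for the native protein and compare low and high expressers.

This behavior comes from Dishevelled in fly wings, so your movies must establish whether ZO-1 shares it. Add vehicle and anchor-only controls, verify that total cingulin, E-cadherin and actin are unchanged, and confirm any release with a protease-cleavable ZO-1.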